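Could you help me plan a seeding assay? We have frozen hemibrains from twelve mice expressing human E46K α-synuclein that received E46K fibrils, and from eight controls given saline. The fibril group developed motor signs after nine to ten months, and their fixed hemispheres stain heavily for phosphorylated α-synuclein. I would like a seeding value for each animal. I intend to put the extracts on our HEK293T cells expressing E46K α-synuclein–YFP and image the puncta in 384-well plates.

Puncta appear when a seed recruits the reporter into its own fold and the aggregate grows large enough to see. Your cells divide about daily, so a slow strain that accumulates for months in neurons may be diluted away in culture. The E46K line can therefore read at background even with brains full of inclusions. Your long incubation is a warning, although low titer also delays disease.

1. Make full-length E46K,A53T α-synuclein–YFP your main reporter. This choice matters most. E46K is thought to provide compatibility with the seed, while A53T speeds aggregation. The evidence is limited to one cell type and the explanation is untested, so pilot your E46K line alongside it.

2. Run that pilot on extracts from your stain-positive brains and saline controls. Recombinant fibrils are not enough, because they can seed reporters that brain-derived material does not.

3. Image after about four days, and divide total aggregate fluorescence by cell count in each well.

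4. Compare each line with its own saline-brain background, since baselines differ severalfold. Keep the line that best separates known positives from controls, and use it for the whole cohort. Expect considerable variation among positive animals.

5. Check negative animals against their phosphorylated α-synuclein staining and a blot for insoluble total α-synuclein. Aggregates without cell signal suggest an unsuitable reporter. Do not discard a positive merely because staining is absent, since seeding can occur without inclusions or symptoms.

6. Check that positives cannot be leftover inoculum. Multiply the injected fibril mass by the fraction of the whole brain loaded per well, then divide by well volume. This concentration should fall well below the detection limit from a fibril titration on the same line.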